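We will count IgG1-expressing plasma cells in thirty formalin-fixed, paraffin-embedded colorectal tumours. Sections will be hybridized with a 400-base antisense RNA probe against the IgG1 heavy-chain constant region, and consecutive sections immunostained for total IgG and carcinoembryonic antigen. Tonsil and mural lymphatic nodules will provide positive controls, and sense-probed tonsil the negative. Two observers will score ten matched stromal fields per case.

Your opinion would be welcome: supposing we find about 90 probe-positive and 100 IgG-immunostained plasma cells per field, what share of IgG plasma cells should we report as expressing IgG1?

The tempting calculation is 90 divided by 100, but that depends on what the probe can distinguish. General sticking to tumour tissue is one possibility. It would have to produce many convincing plasma cell profiles per field to matter, which is unlikely when you are scoring cells with abundant cytoplasmic message in stroma and can locate the tumour with carcinoembryonic antigen.

Cross-hybridization with the other IgG subclasses is much more serious. The four human gamma constant regions are roughly 90 to 95 percent identical in nucleotide sequence, with their most distinctive differences in the short hinge. A 400-base probe will inevitably contain long stretches that match IgG2, IgG3 and IgG4 almost perfectly. A few percent mismatch lowers the melting temperature by only a few degrees, so ordinary washes will leave those hybrids in place. Even an RNase step is unlikely to remove enough signal from cells so rich in transcript. These other subclasses, particularly IgG2, can make up a substantial part of colonic IgG plasma cells, so the error could be tens of percentage points.

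Your controls would look fine throughout. Tonsil and lymphatic nodules contain several subclasses, and the sense probe cannot reveal antisense binding to a related message. The gap between 90 and 100 could easily come from RNA preservation, detection sensitivity and different cells appearing in consecutive sections.

I would not report an IgG1 share from these data. Report about 90 IgG heavy-chain mRNA-positive cells per 100 IgG-immunostained cells, with subclass unresolved. To obtain the share, use an IgG1-specific monoclonal antibody validated for paraffin sections, ideally double-stained with total IgG, and check it against cells expressing each of the four subclasses.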